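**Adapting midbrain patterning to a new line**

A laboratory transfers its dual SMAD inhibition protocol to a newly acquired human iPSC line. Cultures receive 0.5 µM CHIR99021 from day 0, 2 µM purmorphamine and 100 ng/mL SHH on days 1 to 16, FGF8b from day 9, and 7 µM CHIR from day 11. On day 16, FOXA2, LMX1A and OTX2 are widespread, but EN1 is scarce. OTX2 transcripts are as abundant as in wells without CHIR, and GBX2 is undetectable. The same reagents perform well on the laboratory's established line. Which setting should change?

The initial CHIR concentration should change. Scarce EN1 amid plentiful FOXA2 can result from withdrawing purmorphamine after about a week, before midbrain identity is complete. These cultures receive it through harvest, so that cause is absent and ordinary WNT titration is the right next step.

Early WNT activity helps set position along the anterior-posterior axis. Too little leaves ventral progenitors with a diencephalic identity, in which FOXA2, LMX1A and OTX2 can all be expressed without EN1. Too much produces hindbrain. Lines differ in their sensitivity, and undiminished OTX2 transcripts suggest that this one needs a higher dose.

1. Plate sister wells at equal density and assign a narrow series of starting CHIR concentrations, such as 0.5, 0.65, 0.8, 1.0 and 1.2 µM. Include wells without CHIR as the transcript reference, and the established line as a positive control.
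2. Leave the SMAD inhibitors, purmorphamine, SHH and FGF8b on their present schedules. Apply the same day 11 CHIR increase across the dose series, and harvest everything on day 16.
3. Measure OTX2, GBX2 and KROX20 transcripts. Look for doses at which OTX2 falls modestly while both hindbrain markers remain low.
4. Stain parallel wells, and divide the number of EN1/LMX1A double-positive cells by the total number of nuclei. Confirm that these cells also carry FOXA2 and OTX2, because an excessive dose can produce EN1-positive anterior hindbrain.
5. Repeat in at least three differentiations, and take the dose that consistently gives the highest double-positive fraction within those limits.
6. Mature a sample from that condition and check that its TH-positive neurons retain EN1 and FOXA2.

If one dose leaves EN1 low and the next induces GBX2, test smaller increments between them. Record the final concentration as specific to this line.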